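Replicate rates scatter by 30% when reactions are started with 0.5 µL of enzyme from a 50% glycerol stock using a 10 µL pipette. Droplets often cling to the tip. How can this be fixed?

Pipette a larger volume of diluted enzyme. Half a microliter is at the very bottom of that pipette's range, and one clinging droplet of viscous stock can explain your scatter.

- Dilute the stock tenfold in cold assay buffer and add 5 µL, reducing the reaction buffer to match. Use at least 5 µL of stock to make the dilution.
- Pipette slowly with low-retention tips, dispense into the liquid, and mix identically each time.
- Make small, fresh dilutions and compare the first and last replicates. If activity fades, include 0.1 mg/mL BSA.

If the enzyme won't tolerate dilution beforehand, put it in a master mix and start with substrate, or use a 2 µL pipette. If scatter stays above about 10%, check mixing, timing and temperature.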